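A protein may have no role in timekeeping, yet making it in a fly's clock cells can shift activity between day and night, possibly by burdening them. A test protein compared only with non-expressing parents can thus acquire a false function. In general, the machinery of an intervention can move the measurement.

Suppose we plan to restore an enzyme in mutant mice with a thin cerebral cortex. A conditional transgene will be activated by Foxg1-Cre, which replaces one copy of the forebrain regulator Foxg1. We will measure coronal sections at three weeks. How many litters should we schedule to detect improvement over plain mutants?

Only the treated group carries the expression machinery, so its influence is inseparable from the enzyme's. The Cre allele corresponds to the flies' burden, although the concern is a disrupted gene, so the essential control is the allele itself. Drivers can modify mutant phenotypes: repo-GAL4, a lethal insertion in a fly glial gene, lengthens GlcAT-P mutants' overlong nerve cords by nearly half, probably through reduced gene dosage. We should suspect that Foxg1-Cre could thin this cortex further and conceal rescue.

Schedule pilot litters containing transgene-free mutants with and without Cre, which should reveal any such effect. Then calculate group size for rescued mutants against Cre-only mutant littermates. Divide that size by the expected pups per litter of the rarer genotype to obtain the number of litters.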